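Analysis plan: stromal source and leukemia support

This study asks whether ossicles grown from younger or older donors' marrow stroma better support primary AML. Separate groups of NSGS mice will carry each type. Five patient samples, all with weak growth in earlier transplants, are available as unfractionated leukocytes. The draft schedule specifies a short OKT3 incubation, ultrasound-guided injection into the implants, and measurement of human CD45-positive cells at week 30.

Delivery will be changed to the tail vein. T cells injected into an ossicle can escape OKT3 control, however accurately the needle is placed. With weak AML, they could inflate human CD45 counts and force euthanasia for graft-versus-host disease before grafts appear. Circulating blasts populate ossicles comparably without irradiation.

Implants will mature for 4–8 weeks. Leukocytes will receive 1 µg OKT3 per million cells for 15–30 minutes, and each mouse will receive 0.4–1.0 million unwashed cells. Mice without implants will measure the niche's contribution.

Weight and clinical signs will be monitored regularly, and blood will be stained monthly. Engraftment means at least 1% human CD45-positive cells bearing CD33, CD34 or CD14. At least 1% bearing CD3 will count as T-cell expansion and prompt closer welfare checks.

Each ossicle will be analyzed separately from mouse marrow, with patient mutations confirmed in sorted blasts. Early sacrifices will be reported separately.

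Because support for this route is limited and findings elsewhere are mixed, we will review CD3 results in the first cohort before continuing.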